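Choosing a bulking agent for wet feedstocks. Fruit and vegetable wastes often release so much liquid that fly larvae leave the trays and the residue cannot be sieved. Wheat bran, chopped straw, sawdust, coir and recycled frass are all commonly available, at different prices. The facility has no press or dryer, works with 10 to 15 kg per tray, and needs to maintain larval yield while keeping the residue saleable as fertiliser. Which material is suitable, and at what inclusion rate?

Wheat bran is the best choice, starting at 10% of the wet mix by weight, or 1 to 1.5 kg per tray. It absorbs liquid and is the only one of the five with much feed value, so it usually raises larval yield and leaves a fine, saleable residue. Go up to 15 to 20% for very wet loads such as melon or tomato.

The alternatives suit particular circumstances:

- Chopped straw at 3 to 5% is the best way to cut cost, alongside about 5% bran. Chop it to 1 to 2 cm or less, as long pieces blind the sieve.
- Coir at 3 to 5% dry weight holds the most water and suits horticultural buyers, but adds no nutrition. Buy a washed, low-salt grade.
- Sawdust at 5 to 8% is cheap, but it dilutes the fertiliser and can tie up soil nitrogen. Use only untreated wood, and expect to compost the residue.
- Recycled frass at 5 to 10% helps only if it is already dry. It can carry pests and pathogens between batches and accumulate salts, so check that local feed rules allow it.

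Before mixing, chop the waste coarsely and drain it overnight in perforated crates, which saves bran at almost no cost. Mix, wait 30 to 60 minutes, and squeeze a handful. It should release only a few drops, with nothing pooling in the tray. Keep the bed about 5 cm deep, split the ration over two or three feeds, and stop feeding three or four days before harvest, with a fan moving air across the trays.

To settle the rate, compare 10% bran, 15% bran and the bran and straw blend in three trays each, judging them on cost per kilogram of larvae and sieving time. If a tray still turns wet, stir in a few hundred grams of bran and increase the airflow.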